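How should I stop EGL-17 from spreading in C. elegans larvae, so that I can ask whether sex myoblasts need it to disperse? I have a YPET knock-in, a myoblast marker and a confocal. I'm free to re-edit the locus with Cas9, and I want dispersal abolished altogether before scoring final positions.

Best answer: Holding back a tagged ligand can go wrong when it depends on a separate binder, which may miss its target and leave a deceptively normal animal. Muscle Morphotrap works for Wnt yet inexplicably captures no visible EGL-17::YPET. People who must leave the locus alone use muscle EGL-15(5A) instead, and verify capture and depletion, since only about half the cells are displaced.

You can edit the gene, so you need no binder. A membrane anchor encoded in the ligand is part of the molecule, and there is no capture step to fail. Make the standard membrane-tethered knock-in, and score both myoblasts once migration should be over. For EGL-17, expect fully penetrant defects.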